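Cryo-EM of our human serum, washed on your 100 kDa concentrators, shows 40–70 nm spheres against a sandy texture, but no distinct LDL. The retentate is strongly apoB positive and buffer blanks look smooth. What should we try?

Your LDL is most likely hidden by serum protein, so isolate it before freezing. A 100 kDa membrane retains IgG, HDL and much of the albumin even after washing. These overlap through the ice, creating a sandy texture that obscures LDL while larger particles still show. The spheres are probably VLDL and remnants, which also carry apoB, so that signal alone doesn't prove LDL is present.

- For a quick check, freeze 1:10 and 1:50 dilutions, though dilution may not be enough. Treat particles of 18 to 25 nm as putative LDL. To confirm masking, compare purified LDL in buffer with the same amount spiked into your retentate.
- For cleanup, run 0.25 to 0.5 mL on a 24 mL Superose 6 column in PBS, collecting 0.5 mL fractions. Take the cholesterol and apoB peak between VLDL and HDL, then concentrate gently to about 1 mg/mL protein. Avoid 35 nm vesicle columns, which clear the background but also deplete LDL.
- If that peak is strong but the holes look empty, LDL may be sticking to the carbon. Try applying sample twice or using a thin continuous carbon support, and image thin ice at 2 to 3 µm underfocus.
- If the peak is weak, compare with the starting serum, since overconcentration can aggregate LDL or leave it on the membrane. Use shorter spins, mixing between them.

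For purer LDL, fall back on KBr flotation at 1.019 to 1.063 g/mL and dialyze before freezing. Fresh, fasting serum helps, because freezing can damage LDL and meals add large lipoproteins.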